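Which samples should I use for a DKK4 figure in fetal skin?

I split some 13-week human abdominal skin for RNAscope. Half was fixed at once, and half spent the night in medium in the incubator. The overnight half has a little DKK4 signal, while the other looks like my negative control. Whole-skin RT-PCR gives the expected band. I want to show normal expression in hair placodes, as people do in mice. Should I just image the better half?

Use the immediately fixed half for any claim about normal expression. A night in culture switches DKK4 on weakly, so the better-looking half has changed biologically. Native human fetal skin is expected to show no convincing signal in placodes, surrounding epidermis or dermis. Why it differs from mouse is unknown, as other WNT targets are present. Your band is compatible with this, since endpoint PCR picks up very rare RNA.

To demonstrate it, first probe for EDAR alongside DKK4. Trunk placodes only emerge at about weeks 13–14, so you need proof that yours has some, with preserved RNA.

With your next specimen, deliberately push expression up. Grow explants on filters (DMEM, 5% fetal bovine serum, 37°C, about 20 hours) with either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2.

Then assemble four panels using species-matched probes. Embryonic mouse should be strong, native human blank, vehicle weak and stimulated distinctly brighter. That pattern justifies "below detection in native placodes". An unstained stimulated panel calls for troubleshooting. The finding has had little replication, so show all four.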